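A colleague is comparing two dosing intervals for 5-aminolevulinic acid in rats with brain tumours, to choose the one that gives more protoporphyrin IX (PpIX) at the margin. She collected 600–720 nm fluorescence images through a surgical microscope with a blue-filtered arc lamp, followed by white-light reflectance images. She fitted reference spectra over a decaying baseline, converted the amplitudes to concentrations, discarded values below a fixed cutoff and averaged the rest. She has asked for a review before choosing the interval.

A decaying baseline is the customary description of autofluorescence, but it cannot represent lamp light that leaks through the filter and reflects from the brain. That light increases with wavelength, survives dark and response corrections, and can dominate the background. The misfit widens uncertainties and probably lowers weak PpIX estimates, which are exactly the values being compared. I recommend the following reanalysis.

1. Refit every pixel as F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are photoproduct spectra. Require a and cₖ to be nonnegative, leave b₀ free, and allow b₁ to be positive or negative. This is the most important change.

2. Plot residuals from PpIX-free phantoms, normal brain and specular highlights. The line is not proven optimal, but introduce curvature or a measured leakage spectrum only if systematic structure remains.

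3. Add known PpIX signals to blank spectra and run both fits. The old fit's bias is inferred, and this will show its size.

4. Replace the cutoff, because bloody pixels have much poorer detection limits. Obtain the 99.99% confidence half-width h of a from s²(AᵀA)⁻¹, with residual variance s² and design matrix A. Display pixels at opacity max(0, 1 − h/a), using zero when a is zero. Keep undetected pixels in the margin averages, since dropping them inflates the means.

5. Divide a by Rx·Rm^p, using calibrated white-light reflectances at 465–485 nm for Rx and 625–645 nm for Rm. Determine p, limits on the correction factor and the concentration scale from phantoms spanning realistic absorption and scattering. Distrust the correction below about 1% blood.

6. Validate against dilutions with matched blanks, requiring a contrast-to-noise ratio above three, and against a contact probe. Evidence for this procedure comes from only one instrument.

She can then compare the intervals using one margin mean per animal.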